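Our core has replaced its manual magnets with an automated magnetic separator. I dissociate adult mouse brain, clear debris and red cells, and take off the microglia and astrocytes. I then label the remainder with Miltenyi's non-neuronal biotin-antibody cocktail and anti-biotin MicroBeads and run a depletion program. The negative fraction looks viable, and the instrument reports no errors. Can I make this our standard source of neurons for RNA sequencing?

A negative fraction contains every cell that carried too little magnetic label, whether a person or a machine ran the column. The cocktail can deliver at least 90% neurons, but it can also miss many endothelial cells or oligodendrocytes, and neither viability nor the run log will reveal them.

Run a pilot and use RT-qPCR to compare Pecam1, Cldn5 and Olig2 with Map2 and Tubb3. If the fraction is clean, keep your labeling. If endothelium remains, add about 10 µL of CD31 MicroBeads per brain alongside the 20 µL of anti-biotin beads, incubate for 12 minutes at 2–8°C, and separate once. If oligodendrocytes remain, try an anti-O4 depletion ahead of the cocktail.

Experience differs between labs, and the evidence for CD31 beads is thin, so run a split sample with and without them on your instrument. Ct(Cldn5) − Ct(Map2) should increase.

Count the cells too, since recovery can be tens of thousands, hundreds of thousands or more. If you have under roughly 100 ng of RNA, use one low-input library method throughout your comparison.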